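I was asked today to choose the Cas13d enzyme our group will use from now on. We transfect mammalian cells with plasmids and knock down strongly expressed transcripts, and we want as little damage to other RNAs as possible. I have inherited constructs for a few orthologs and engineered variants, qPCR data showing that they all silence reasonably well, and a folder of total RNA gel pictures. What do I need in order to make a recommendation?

I should pick the enzyme that best preserves an untargeted fluorescent reporter while silencing its target, and give the gels no vote. Even discarding candidates with broken rRNA could cost me the best one. The two bands under 28S may just show what the CasRx family prefers to cut. They sometimes appear with the fairly clean hfCas13d, while DjCas13d can give a perfect lane and still shift hundreds of genes. Integrity numbers won't rescue me, and neither will watching the enzyme deplete itself.

So I need every enzyme in one backbone, linked to mCherry through a 2A peptide. I'll take our most abundant intended target and use the same spacer throughout, paired with each ortholog's own direct repeat. Every enzyme gets three or four targeting transfections and as many non-targeting ones.

After 48 hours, I'll image at a single exposure and measure knockdown. I'll subtract background, then divide each enzyme's targeting signal by its own non-targeting signal. That is its retention. Provided knockdown is similar, the value closest to one wins. To see whether the gap exceeds noise, I'll look at the enzyme-by-guide interaction in a two-way ANOVA.

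Could the loser simply be overproduced? Equal DNA doesn't guarantee equal protein, and matching DjCas13d can take about 3.5-fold less hfCas13d plasmid. I'll blot a shared tag from non-targeting wells. If the dirtier enzyme is the scarcer one, excess protein isn't the explanation. If it isn't, I'll dilute its plasmid with filler DNA and try again.

A tie or a high-stakes project calls for triplicate RNA-seq against each enzyme's own control. I'd count both increases and decreases of at least 1.4-fold at adjusted p below 0.1, remembering that some are indirect.

My bet is hfCas13d, though it may dim mCherry too. The evidence is slim, and the reporter is only known to track sequencing for overexpressed targets. Scarce targets may show no difference, and I'd have to retest for viral delivery.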